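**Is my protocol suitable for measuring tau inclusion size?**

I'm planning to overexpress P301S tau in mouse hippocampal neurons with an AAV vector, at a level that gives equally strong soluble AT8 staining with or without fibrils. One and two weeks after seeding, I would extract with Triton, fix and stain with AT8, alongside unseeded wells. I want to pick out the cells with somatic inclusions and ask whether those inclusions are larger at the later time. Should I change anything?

Your protocol suits that question. With soluble AT8 equally strong in both conditions, diffuse staining cannot tell you which cells responded to fibrils. Extraction clears that background and leaves the inclusions you want to measure.

The case to worry about comes from seeded P301S transgenic cultures, where detergent removes a seed-induced diffuse and punctate signal from inclusion-free cells. Those cells can then be mistaken for healthy controls. Experience varies from lab to lab, so anyone wanting such controls needs to check their staining and function against unseeded tau-expressing neurons. You have no seed-dependent diffuse signal to lose, and you are making no claim about the neighbours.

Keep Triton concentration, temperature and extraction time constant at both ages. Process the unseeded wells in parallel to establish what survives extraction without fibrils. Image below saturation with fixed settings, then outline inclusions using one threshold while blind to time point. Summarise their areas within each independent preparation before comparing ages.

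Go ahead with Triton extraction and AT8, and score just the inclusions.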